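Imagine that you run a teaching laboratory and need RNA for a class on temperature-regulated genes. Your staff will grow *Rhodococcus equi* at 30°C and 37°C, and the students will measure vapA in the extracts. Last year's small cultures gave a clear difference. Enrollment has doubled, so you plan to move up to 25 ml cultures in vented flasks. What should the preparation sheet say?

The most valuable word on that sheet is "glass." Ask for a vented flask and you may well get plastic, and some plastic vessels turn vapA on in cultures cool enough to keep it off. The baseline can climb by well over tenfold. Your students divide by that baseline, so they would conclude that temperature hardly matters.

Specify glass for the overnight starters, too. Have staff dilute them to an OD600 of 0.1 in neutral brain heart infusion, using 25 ml in each loosely capped 250 ml glass flask. Shake three independent cultures at each temperature, collect them at the same growth phase, check that the broth has not acidified, and preserve the RNA straight away. Look for roughly two orders of magnitude between temperatures.

What if you must use disposables? Then test several from every lot alongside glass at 30°C, with the same fill and shaking, and keep only lots that match within replicate variation. Write down the lot numbers, because the next shipment may differ. Our limited knowledge comes from tubes, and the effect's size in flasks is unknown, so that comparison is how you find out.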